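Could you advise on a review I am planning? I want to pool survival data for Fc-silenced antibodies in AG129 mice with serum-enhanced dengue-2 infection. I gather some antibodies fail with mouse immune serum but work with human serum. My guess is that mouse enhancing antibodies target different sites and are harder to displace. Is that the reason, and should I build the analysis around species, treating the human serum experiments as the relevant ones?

The reversal is real: some of these antibodies fail against one mouse serum and protect against at least one human serum. Your explanation is possible, but it has not been demonstrated. That human serum, at the dose used, may just be easier to overcome, since even a weak neutralizer protects against it. Nor is it known which serum better predicts patient benefit.

I would organize the review this way.

1. Extract each serum's identity, species, immune serotype and dose, along with virus strain, treatment schedule and control survival.

2. Estimate protection for each antibody against each serum and dose. Averaging across sera would hide reversals, while grouping by species could mistake severity for a species effect.

3. Separate out monoclonal enhancers, which can also change verdicts, and virus-only infections, where these treatment failures disappear.

4. Tabulate neutralization and suppression of enhancement, and use both in any ranking. Look for K562 comparisons of several mouse and human sera at matched enhancing strength, which would help test your idea.

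Stratify by individual serum, recommend antibodies that protect against both kinds, and list the discordant ones as reserves.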